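An assay can disturb the process it reports, even in the controls.

Bafilomycin blocks the last step of cellular recycling so that turnover can be measured. Yet it also raises an initiating signal in fed cells, probably through reactive oxygen. Against that inflated baseline, the response to starvation can look too small.

Similarly, excess unlabelled metal is used to follow a radioactive metal out of bacteria. Near growth-inhibiting doses it overloads them and can slow the label's exit, possibly by inhibiting the cells or diluting the tracer within them.

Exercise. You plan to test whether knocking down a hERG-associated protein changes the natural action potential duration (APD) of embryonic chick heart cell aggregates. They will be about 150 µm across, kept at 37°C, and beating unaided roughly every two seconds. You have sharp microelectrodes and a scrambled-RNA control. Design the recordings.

Solution. Any scheme that equalises rate takes control of the activity under study, so its reference group is already perturbed. Pacing, like bafilomycin, may narrow the contrast. In human stem-cell-derived clusters it can conceal APD differences, probably by triggering beats before late-diastolic voltages separate. Like excess metal, it also has a dose limit, because fast rates exclude preparations with long APDs. Chick aggregates might therefore give a false negative, though this needs testing.

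Begin with two undisturbed minutes. Average at least ten beats for APD, maximum upstroke velocity and the voltage immediately before the upstroke. Compare groups at overlapping cycle lengths, since slower beating usually lengthens APD. Next, pace the same aggregates at 1 Hz and, if they permit, 0.7 Hz, counting any that fail to follow. Masking should appear as differences in APD and starting voltage that fade with pacing.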